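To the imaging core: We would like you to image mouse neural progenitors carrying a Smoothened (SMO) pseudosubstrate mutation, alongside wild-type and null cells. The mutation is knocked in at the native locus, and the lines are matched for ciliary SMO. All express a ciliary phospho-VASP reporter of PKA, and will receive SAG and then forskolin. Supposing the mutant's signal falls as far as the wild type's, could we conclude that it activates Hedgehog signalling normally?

Reply: Overexpression masking a weak allele is the usual objection, but your matched knock-in lines take care of that.

My concern is that you would measure one intermediate event and draw a conclusion about the whole pathway. An altered protein can pass a test of one activity and still fail at its overall job, and the test gives no sign of this. Here the intermediate event is reporter suppression and the job is turning on target genes. The error would be an optimistic one, with an inactive allele described as harmless.

This can happen with SMO. In NIH/3T3 fibroblasts, W622A/R632A/R633A lowers the reporter signal yet fails to induce Gli1, and nobody knows why. The mutation that does weaken suppression is A635S, designed to make the pseudosubstrate a substrate. The evidence is thin, differs between labs and concerns tagged, inducible SMO, so for your progenitors it is only a reason to check.

Please set aside sister wells of every genotype, with and without SAG, for Gli1 mRNA. Add an A635S line if you can, as a candidate control for impaired suppression, and titrate forskolin to an intermediate response. If the signal falls and Gli1 rises normally, you can claim activation. If Gli1 stays flat, report both findings, and don't take the low signal as proof of normal PKA binding either.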